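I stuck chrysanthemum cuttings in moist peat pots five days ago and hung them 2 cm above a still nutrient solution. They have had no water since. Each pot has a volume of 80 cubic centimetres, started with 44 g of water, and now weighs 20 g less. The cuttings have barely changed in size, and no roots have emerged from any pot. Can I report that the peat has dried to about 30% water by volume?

A hasty claim that suspended peat always dries would be wrong for plants whose roots have bundled on their way into the solution. Just three clinging roots can wick across 1–2 cm and keep a previously dry pot above 70% water. Your roots have not emerged, however, so there is no wick and your ordinary water balance holds. Subtract 20 g from 44 g, then calculate 100 × 24 / 80 to get 30%. Report that as the approximate water content on day five.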